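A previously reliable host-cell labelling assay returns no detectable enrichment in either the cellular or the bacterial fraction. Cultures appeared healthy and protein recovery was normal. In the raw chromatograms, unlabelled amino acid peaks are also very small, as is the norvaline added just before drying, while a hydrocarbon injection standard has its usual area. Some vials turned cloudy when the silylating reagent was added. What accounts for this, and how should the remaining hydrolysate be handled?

The silylation has most likely failed because water or residual hydrolysis acid remained in the vials. Norvaline went in after hydrolysis and needs derivatising, whereas the hydrocarbon does not, so losing one but not the other places the fault at drying or derivatisation. Cloudiness fits reagent hydrolysis or precipitated salts. With peaks this small, the heavier isotopologues fall below detection, so the labelling itself may have been fine.

Incomplete drying is the likeliest cause, followed by damp reagent or solvent, then salt carryover. Keep the hydrolysate sealed at -20 °C while you derivatise an amino acid standard with the old reagents and with freshly opened ones, alongside one thoroughly dried sample aliquot with fresh reagents. If only the old reagents fail, replace them. If everything works, drying was the problem, while failure of the sample alone points to its acid or salts. If even the fresh standard fails, check the heating block, then replace the liner, since an active inlet can destroy derivatives while sparing hydrocarbons.

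For the rerun, take 10 to 20% of each hydrolysate, add norvaline and dry under nitrogen at about 60 °C. Redissolve in a little water and dry again to drive off acid, then evaporate twice from 100 µL anhydrous acetonitrile. Assuming you make TBDMS derivatives, immediately add 50 µL each of dry acetonitrile and fresh MTBSTFA, cap tightly and heat at 70 °C for 30 to 60 minutes. Let cold reagent reach room temperature before opening, or use single-use ampoules, to avoid condensation.

If norvaline stays low, bind another aliquot to a strong cation exchange resin, wash with water, elute with 2 to 4 M ammonia and dry completely before derivatising.

Process the rest once the norvaline to hydrocarbon ratio is back to normal, including an earlier labelled sample if you have one. Only if full-sized peaks still show no enrichment should you investigate the tracer and medium or repeat the cultures.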